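When is equal treatment unfair? I've been reading about fruit flies kept in sealed wells. With weekly plate changes, some strains live normally while others die early, probably because of condensation. A difference in tolerating the housing then passes for a difference in ageing.

Likewise, the protease caspase-8 cuts the protein gasdermin E poorly in standard neutral buffer but, for unknown reasons, much better in mild acid. Comparing proteases in that buffer underrates it. In both cases, a routine condition suits the contestants unequally.

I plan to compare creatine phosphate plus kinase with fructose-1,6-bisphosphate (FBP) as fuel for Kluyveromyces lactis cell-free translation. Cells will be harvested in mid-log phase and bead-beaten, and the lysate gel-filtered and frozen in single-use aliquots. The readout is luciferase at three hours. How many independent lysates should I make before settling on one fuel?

My contestants also share a routine, and replication would only repeat any bias in it. Gel filtration is my weekly plate change or neutral buffer. FBP is the sensitive candidate, since it needs the lysate's glycolysis, which probably loses small molecules on the column. Creatine phosphate comes with its own enzyme. I could reject FBP reproducibly and wrongly.

In Pichia, skipping filtration can reverse the ranking, with FBP yielding about twice as much. That evidence is thin, and for my yeast it is only grounds to check. Adding back NAD and phosphate doesn't appear to substitute, and NAD can depress crude Pichia yields. I'll start with three independent lysates, leave half of each unfiltered, and test both fuels in both halves at 20 mM with 35% lysate.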